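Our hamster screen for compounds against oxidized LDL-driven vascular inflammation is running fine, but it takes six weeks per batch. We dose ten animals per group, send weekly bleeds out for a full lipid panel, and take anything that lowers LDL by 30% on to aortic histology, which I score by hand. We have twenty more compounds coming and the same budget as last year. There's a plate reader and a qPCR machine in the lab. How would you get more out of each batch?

I'd split it into a two-week screen and a six-week confirmation for the best three or four compounds. LDL lowering is usually evident within two weeks, and five or six hamsters per group should pick up a 30% drop if variation is around 15%. Check that against your old batches, including whether week two predicted week six. Randomize on baseline LDL after a diet run-in, and share one larger vehicle group and an ezetimibe control across compounds.

Replace the weekly send-outs with fasted baseline and final bleeds, and run enzymatic cholesterol and triglyceride assays on your plate reader. Measuring HDL after precipitation gives you non-HDL cholesterol cheaply. Validate this on about twenty samples against the outside lab, since lipemic hamster plasma can precipitate poorly.

Your 30% cutoff also discards compounds that reduce inflammation without lowering LDL. To catch those, first test all twenty on oxLDL-stimulated endothelial cells or macrophages, reading MCP-1 alongside viability and using one oxLDL lot. Add aortic arch qPCR for Vcam1, Ccl2 and Cd68, provided your vehicle animals show induction that early, and advance compounds on either lipids or inflammation.

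Keep ten per group for confirmation, and replace hand scoring with blinded thresholding in QuPath or Fiji, checked against slides you've already scored. Bank tissue and antioxidant-protected EDTA plasma from every animal so that near misses don't need another batch. If a compound lowers LDL but not inflammation, measure oxLDL per mL of that plasma with an assay validated for hamsters. Heavier oxidation of the remaining LDL could offset the drop, though whether this happens in hamsters is uncertain.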